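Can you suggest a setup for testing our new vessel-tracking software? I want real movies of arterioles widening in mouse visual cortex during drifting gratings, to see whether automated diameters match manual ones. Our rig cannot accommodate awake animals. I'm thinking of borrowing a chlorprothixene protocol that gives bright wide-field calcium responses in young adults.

Check that the vessels actually widen first. In auditory cortex, chlorprothixene can suppress most evoked dilation while wide-field calcium looks fine. That comes from example recordings, isn't consistent between labs and may not carry over to visual cortex. In a few mice, measure resting diameter and grating-evoked dilation in the same arterioles under chlorprothixene and about 1% isoflurane, on separate days. Isoflurane may give larger, later responses than awake imaging would, which is acceptable for testing software. Keep the sedative if dilation is robust, use isoflurane if only it works, and pilot another regimen if neither does.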